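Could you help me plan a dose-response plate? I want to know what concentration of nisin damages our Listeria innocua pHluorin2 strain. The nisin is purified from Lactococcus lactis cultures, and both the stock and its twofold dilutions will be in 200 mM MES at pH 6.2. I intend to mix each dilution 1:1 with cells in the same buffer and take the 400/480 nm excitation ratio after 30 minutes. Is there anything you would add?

Your plan will work with the ordinary ratio. That readout becomes unreliable when acidic, lactate-rich culture supernatant, at around pH 4–4.5, dims the sensor and removes its two excitation peaks. Your nisin is purified and already in pH 6.2 buffer, so it brings no acid into the wells. You have no need for a pH adjustment or an additional wavelength.

Set up the dilution series in replicate wells, using one batch of sensor cells for the whole plate. Include cells with buffer alone as the intact reference, fully permeabilized cells as the damaged reference, and cell-free buffer as the blank. After your 30-minute incubation, record emission at 520 nm with excitation at 400 and 480 nm. Subtract the blanks and divide the first reading by the second.

As nisin opens the membrane, the cytoplasmic pH drops toward that of the buffer and the ratio falls. Plot the ratio against the logarithm of nisin concentration, and report the range over which it moves from the intact reference to the damaged one.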